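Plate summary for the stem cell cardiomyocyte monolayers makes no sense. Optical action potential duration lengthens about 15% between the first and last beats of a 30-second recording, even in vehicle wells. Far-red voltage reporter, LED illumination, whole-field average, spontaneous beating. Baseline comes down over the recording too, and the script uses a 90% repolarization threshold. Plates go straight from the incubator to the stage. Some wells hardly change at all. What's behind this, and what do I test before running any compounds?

My best bet is cooling, since cardiomyocyte action potentials lengthen as the plate loses heat. Baseline drift may be adding to it, because small errors move the 90% crossing a long way along the repolarization tail.

First overlay early and late beats, each normalized to its own baseline and peak, and plot APD50, APD90 and beat interval against time.

- Cooling should lengthen both durations and usually slows beating. Check whether changes follow plate position or reading order. Equilibrate on a 37 °C stage for 10 to 15 minutes, with CO2 or HEPES-buffered medium, and measure a dummy well's temperature.
- Baseline error is likely if the corrected beats superimpose. Fit the drift through diastolic points and calculate thresholds beat by beat. Report APD80 too if the tail is noisy.
- Phototoxicity follows accumulated light exposure. Compare continuous illumination with brief recordings at either end of a dark 30 seconds. If only illuminated wells lengthen, reduce LED power or dye loading.

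Pace some wells slightly above their spontaneous rate if you can, since slowing itself prolongs the action potential. Otherwise, report beat rate alongside any rate correction.

Before screening, aim for vehicle drift below about 5% across the plate, including after a mock addition, then confirm prolongation with 10 to 30 nM E-4031. If drift persists, use ten-second recordings with time-matched vehicle controls.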